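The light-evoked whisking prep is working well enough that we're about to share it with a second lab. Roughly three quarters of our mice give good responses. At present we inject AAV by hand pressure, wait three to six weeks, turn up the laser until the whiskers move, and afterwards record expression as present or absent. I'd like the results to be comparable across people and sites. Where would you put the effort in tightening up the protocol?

Put most of the effort into how you stimulate and define a response. Turning up the laser until the whiskers move gives every mouse a different stimulus and makes the observer part of the measurement, so it also hides whether your other changes help. I'd work in this order.

- Use a fixed power series. Try 0, 0.5, 1, 2, 5 and 10 mW, adjusted to bracket your usual thresholds, with ten trials each in random order. Measure output at the fiber tip every session, and specify the fiber, pulse pattern and trial spacing.
- Measure the movement. Film at 200 frames per second or more, with a sync LED in view, and report threshold, amplitude and latency. Define a response beforehand, for example a 5 degree deflection within 100 ms on at least half the trials. Match anesthetic depth or arousal, since either can shift thresholds considerably.
- Narrow the wait to four weeks, give or take three days. Expression can still be rising between three and six weeks, and this change is free.
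- Control the injection. A nanoliter injector delivering a fixed volume at around 30 to 50 nL/min is best, although tracking the meniscus in a calibrated pipette will do. Share aliquots of one virus lot and agree on skull leveling.
- Replace present or absent with the center and spread of expression and the fiber position, scored blind on atlas sections. These transfer between microscopes better than brightness does, and will probably explain many of your failures.

Three quarters responding is a respectable yield, so I wouldn't delay sharing to improve it. Agree on exclusions in advance and report every injected mouse.

Before the real experiments, have someone from the second lab watch a full session, then run about five mice per site through the same analysis script. If the results differ, check light calibration and animal state first, then compare injection maps. Send along example videos of good, marginal and failed responses, which convey more than a written description.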